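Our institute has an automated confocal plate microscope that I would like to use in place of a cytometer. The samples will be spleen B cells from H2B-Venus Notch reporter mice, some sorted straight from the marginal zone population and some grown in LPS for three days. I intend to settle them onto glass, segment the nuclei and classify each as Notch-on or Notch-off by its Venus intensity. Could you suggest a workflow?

Give the classifier more than Venus, because the difficulty lies in the cells and follows them onto the microscope. About half of marginal zone B cells from these mice are dim despite high levels of the Notch target Hes1. In LPS cultures, the more differentiated cells are more often dim at equal division number. You need Hes1, division history and differentiation stage.

1. Sort the fresh B cells as CD21-high, CD23-low, without selecting on Venus.

2. For culture, label CD43-depleted splenic B cells with a far-red division dye. Grow 5 × 10^5 per well in flat-bottom 96-well plates, using supplemented RPMI-1640, 10% FCS and 50 µg/ml LPS.

3. Disperse the cultured cells and stain for viability, B220 and CD138. If channels are scarce, use parallel wells, keeping Venus, division dye and CD138 in every panel.

4. Attach both sample types to coated glass. Apply 2% paraformaldehyde for 10 minutes at room temperature, followed by ice-cold 100% methanol for 10 minutes. Stain Hes1 for 1 hour at room temperature.

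5. Segment on a DNA stain so that dim nuclei are counted. With constant acquisition settings, measure background-subtracted nuclear Venus and Hes1, and total division dye over the whole cell.

6. For fresh cells, export the percentage of dim nuclei and the median of the bright population as separate numbers.

7. For cultures, bin cells by dye intensity, then compare dim percentages across CD138 levels within each bin. This shows how dimness tracks differentiation without repairing the readout. Compare samples only within matching bins and stages.

8. Examine Hes1 in dim and bright nuclei. It reveals target expression that Venus misses, although regulation by other pathways means it is not proof of current signaling.

Replace your two classes with the four combinations of high and low Venus and Hes1, and reserve "Notch-off candidate" for nuclei low in both.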